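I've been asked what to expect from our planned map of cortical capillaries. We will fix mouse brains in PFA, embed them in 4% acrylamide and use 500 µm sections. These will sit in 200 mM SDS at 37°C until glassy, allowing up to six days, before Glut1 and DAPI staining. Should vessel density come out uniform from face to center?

I notice that one step is driven as far as it will go, and judged by something other than its final purpose. Useful output often peaks at moderate drive, because unwanted processes gain ground as the push increases. Enamel researchers meet this when a very concentrated mineral solution lays down disordered deposits, probably by spontaneous precipitation, and makes a good crystal-guiding coating look useless.

Here the drive is time in detergent, and the output is labeling at depth. I could get bright vessels at the faces, normal DAPI and an apparently sparse center, and wrongly report too few capillaries.

The particular fact I need is that these sections can label best after only one to two days of SDS, and less deeply by three, probably from epitope damage. Other labs' findings are mixed, so I'll test it. I'll clear sections from three mice for one, two and three days, alongside the glassy endpoint, and stain for 18–24 hours. With imaging settings fixed, I'll subtract background plane by plane and compare brightness and the depth where Glut1 falls to half maximum. Those profiles will set the clearing time.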